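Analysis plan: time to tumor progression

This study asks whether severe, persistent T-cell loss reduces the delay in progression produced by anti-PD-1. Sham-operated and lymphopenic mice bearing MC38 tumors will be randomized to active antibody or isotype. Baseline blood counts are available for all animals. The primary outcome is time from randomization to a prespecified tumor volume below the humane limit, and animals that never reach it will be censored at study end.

We will fix the treatment setting only after piloting anti-PD-1 alone in both hosts at several sizes, including 100–200 mm³, where laboratories report conflicting responses. Just-palpable tumors can respond despite depletion, masking a host effect.

If advanced tumors resist in shams, all arms will receive 12 Gy locally and 4 mg/kg cisplatin at 100–150 mm³, two days before antibody begins. We then expect benefit only in shams, but evidence is limited, so a second pilot will check this. We will test host × treatment in a Cox model and report every setting.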